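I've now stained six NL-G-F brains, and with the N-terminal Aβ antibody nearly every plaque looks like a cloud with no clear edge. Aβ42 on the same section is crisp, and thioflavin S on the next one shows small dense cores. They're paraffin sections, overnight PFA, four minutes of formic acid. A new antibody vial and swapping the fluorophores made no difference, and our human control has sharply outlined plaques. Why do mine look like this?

Most likely it's the fixation. In NL-G-F paraffin sections, PFA followed by formic acid can make N-terminal Aβ and Aβ38 staining hazy while Aβ42 stays crisp. The mechanism is uncertain, but these rapidly formed plaques may be too weakly fixed to withstand the acid. Human plaques tolerate similar treatment, so your control only shows that the antibody works.

To check, perfuse a few mice with PBS and fix one hemisphere in PFA and the other in Bouin's or Davidson's fluid for a day. Davidson's is 37% formaldehyde, 95% ethanol, glacial acetic acid and water at 2:3:1:3, and avoids Bouin's picric acid, which is explosive when dry. Process, stain and image both identically, including an Aβ38 and Aβ42 double label. If the plaques become solid, switch fixative for morphology. Citrate retrieval is unlikely to rescue your existing blocks, as haze persists and Aβ42 barely stains.

If the clouds remain, I'd consider three other explanations:

1. The antibodies see different pools of Aβ. An N-terminal antibody also detects shorter species, and the two ends of the peptide may be differently exposed in loose and packed material. Co-stain with Aβ38, and Aβ40 if you have it, though signal in the cloud after PFA doesn't prove that the halo is real.
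2. The antibody also sees APP. Clones such as 6E10 bind APP and its fragments in swollen neurites around plaques, blurring the edge. Look for labelled neuronal cell bodies and for overlap with LAMP1 or an APP C-terminal antibody. If you find that, switch to an end-specific clone such as 82E1, which ignores full-length APP but still binds β-CTF.
3. The staining conditions exaggerate the halo. Compare two, four and ten minutes of formic acid, and try the primary fourfold more dilute.

Meanwhile, overlay both channels of your existing slides in a thin, unsaturated confocal plane. A smooth cloud centred on Aβ42 fits the fixation effect or truly diffuse peptide, whereas a ring of blobs suggests neurites.

For these six brains, use Aβ42 to count plaques and report N-terminal staining as percentage area at a fixed threshold, noting that the diffuseness may be artefactual. Don't conclude that the mice form looser plaques than patients. Keep the thioflavin sections out of formic acid, which disrupts the fibrils that it binds.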